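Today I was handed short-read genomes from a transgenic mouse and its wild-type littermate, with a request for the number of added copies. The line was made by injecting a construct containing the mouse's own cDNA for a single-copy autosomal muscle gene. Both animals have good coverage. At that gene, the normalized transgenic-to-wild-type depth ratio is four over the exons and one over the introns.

Averaging across the whole gene would make me badly undercount, since only the exons gained depth.

Could there be introns I am not seeing? With copies of unknown origin, I would have to ask, because old duplicates can have introns too divergent for short reads to align. But this construct was made from cDNA, so it never contained the gene's introns. The profile is as expected, and I need no long reads.

I will use the exon ratio in 2R − 2 and report about six added copies.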